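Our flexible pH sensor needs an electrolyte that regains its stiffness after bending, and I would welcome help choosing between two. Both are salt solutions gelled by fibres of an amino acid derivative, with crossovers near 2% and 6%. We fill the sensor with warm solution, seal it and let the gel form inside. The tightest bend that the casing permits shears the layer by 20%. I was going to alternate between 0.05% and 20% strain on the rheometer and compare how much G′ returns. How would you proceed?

Go ahead as you propose. Strains of several hundred percent become necessary when a fibrillar gel will be rubbed or spread, since healing after gentle flow can then mislead. Your electrolyte forms inside the sensor and never exceeds 20%, so that is the appropriate challenge.

Check that 0.05% is linear for both gels and record steady baselines. Give each four rounds of 10 minutes at 20% and 50 minutes at 0.05%, all at 1 Hz. Choose the one that keeps the higher percentage of its original G′, and state those conditions.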